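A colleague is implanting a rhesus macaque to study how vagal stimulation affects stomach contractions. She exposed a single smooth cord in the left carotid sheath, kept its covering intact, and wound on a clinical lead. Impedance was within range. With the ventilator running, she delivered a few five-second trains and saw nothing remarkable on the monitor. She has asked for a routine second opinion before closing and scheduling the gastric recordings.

She should not close yet, because she has not located the sympathetic trunk. In this species it commonly travels beside the vagus and can lie within the same covering. By preserving that covering she may have cuffed both, leaving any gastric effect hard to attribute.

Her checks do not settle the matter. Impedance is blind to nerve identity, the ventilator imposes the breathing rate, and five seconds is well short of the roughly 15 needed for respiratory slowing to start.

The main correction is surgical. She should lift off the lead, bluntly release about 3 cm of nerve on vessel loops, and search the entire segment under magnification. Finding only one cord should make her suspect fusion. She should move a separate trunk aside, or carefully open the common adventitia or epineurium and ease a merged trunk away with the fascicles unharmed. The contacts go back first and the anchor last, all excluding the trunk. She can then recheck impedance against approximately 2.4 ± 1 kΩ at 1 kHz.

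Once spontaneous breathing is established under propofol, she should run 30-second biphasic trains at 30 Hz and 100 µs per phase, each flanked by at least 30 quiet seconds. Climbing from 0.2 mA, she should score each as 100 × (rate − baseline) / baseline. Success is a respiratory decrease beyond 20% on repeated trains, commonly near 0.8–1.2 mA. An almost steady heart rate is expected and warrants no extra current. Acceleration calls for another search for sympathetic tissue, reseating, and retesting.

About two weeks later, she should give awake 10-second trains with nasal capnography, looking for carbon dioxide dips around 0.5–1 mA and stopping for discomfort.

These values are provisional, so repeatability in her own animal counts most. Her gastric report should also avoid claiming purely vagal activation, as the vagus itself may carry sympathetic fibers.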